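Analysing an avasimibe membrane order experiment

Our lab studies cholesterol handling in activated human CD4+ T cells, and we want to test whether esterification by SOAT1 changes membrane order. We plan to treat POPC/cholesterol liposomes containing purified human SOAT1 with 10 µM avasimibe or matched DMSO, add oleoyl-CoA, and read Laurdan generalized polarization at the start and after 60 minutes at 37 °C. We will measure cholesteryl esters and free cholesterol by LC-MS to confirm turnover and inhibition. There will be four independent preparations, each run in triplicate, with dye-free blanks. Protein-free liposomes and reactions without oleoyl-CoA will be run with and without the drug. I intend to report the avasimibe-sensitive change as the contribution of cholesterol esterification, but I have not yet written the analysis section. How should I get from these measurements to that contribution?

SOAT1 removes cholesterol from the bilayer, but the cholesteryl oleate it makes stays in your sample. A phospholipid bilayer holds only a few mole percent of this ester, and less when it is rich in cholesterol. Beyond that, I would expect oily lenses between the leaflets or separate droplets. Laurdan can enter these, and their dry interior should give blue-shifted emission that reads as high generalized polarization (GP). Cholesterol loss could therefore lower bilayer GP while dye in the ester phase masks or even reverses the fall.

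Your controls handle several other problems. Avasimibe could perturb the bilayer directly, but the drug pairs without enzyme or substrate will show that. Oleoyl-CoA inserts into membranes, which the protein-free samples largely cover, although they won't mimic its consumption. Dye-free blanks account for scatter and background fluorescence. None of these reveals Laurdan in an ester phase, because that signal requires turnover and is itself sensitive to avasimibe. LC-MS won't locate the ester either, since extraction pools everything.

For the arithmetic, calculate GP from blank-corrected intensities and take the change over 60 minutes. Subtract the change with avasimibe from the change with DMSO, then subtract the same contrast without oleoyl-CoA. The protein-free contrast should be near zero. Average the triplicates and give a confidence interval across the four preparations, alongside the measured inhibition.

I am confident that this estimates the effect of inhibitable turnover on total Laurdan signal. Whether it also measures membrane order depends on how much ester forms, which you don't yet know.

Your LC-MS will supply that amount, so state it beside the result and note a possible ester phase if it exceeds what the bilayer can dissolve. Either way, the shift would be a consequence of making ester.

What decides the attribution is whether avasimibe could change GP through anything other than that reaction. In intact T cells this would be a serious concern, since the drug could act on other lipid enzymes and alter the membrane independently of SOAT1. Here you have defined lipids and a single purified enzyme, so there is no other pathway to inhibit. Direct effects on the bilayer or dye are covered by the drug pairs you already have.

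I would keep the experiment as designed. Once LC-MS confirms that ester forms with DMSO and is suppressed by avasimibe, report the mean corrected difference across the four preparations as the contribution of cholesterol esterification to GP in this reconstituted system. A negative value means that esterification lowers GP, as expected if the bilayer becomes less ordered.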